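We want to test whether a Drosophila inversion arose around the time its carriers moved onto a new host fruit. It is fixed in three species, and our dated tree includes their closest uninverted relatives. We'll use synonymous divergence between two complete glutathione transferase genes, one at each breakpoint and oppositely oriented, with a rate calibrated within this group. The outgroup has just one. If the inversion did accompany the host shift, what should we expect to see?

A borrowed substitution rate is what usually troubles people, but yours is calibrated locally.

What catches my eye is that you are testing whether two events coincided by dating a third. A proxy that can precede its target can make simultaneous events look widely separated, however accurately it is measured.

Your proxy is the birth of the second transferase gene. If repair of staggered breaks produced it during inversion, its date should fall near the host shift. If the genes were already tandem neighbours and the inversion broke between them, you would see the same opposed copies, but their date could be millions of years earlier. Both outcomes are compatible with your hypothesis, so you could reject it while it is true. The outgroup can't decide, because tandem duplication may have happened after it branched off.

Don't count on the second history being a freak. Breaks between duplicates are a real and recurring route, although there is too little evidence for a correction factor, and two complete genes make it plausible here. Base your test on the interval from the carriers' common ancestor back to their split from the nearest noncarriers, and ask whether the host shift overlaps it. Plot the gene date separately as a rough maximum. Let it narrow the interval only if it falls inside, and alignment with the uninverted arrangement shows staggered-break signatures such as duplicated intergenic DNA and partial genes.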